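What happens to specimens that don't fit the protocol? In food plants, Listeria strains are tracked by cutting their DNA with two enzymes. Some resist one enzyme, possibly through methylation, so insisting on both patterns deletes long-term residents from the record.

My other reading concerned claudin-23, a junction protein that can migrate far too slowly on blots, probably as a complex. Dismissing bands of the wrong size makes it seem missing. Both rules exclude a class of real positives.

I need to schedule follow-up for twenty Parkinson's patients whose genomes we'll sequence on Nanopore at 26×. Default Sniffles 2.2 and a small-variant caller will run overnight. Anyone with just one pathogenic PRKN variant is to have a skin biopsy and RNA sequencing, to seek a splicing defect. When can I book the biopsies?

My booking list inherits an automatic pass-or-fail decision, and its rejects will be invisible. The counterpart of the required pattern or band size is the depth drop demanded of deletions over 50 kb. Uneven coverage can fail a real one while a smaller deletion on the other allele passes. I'd biopsy people whose second variant was already in the reads.

Booking must wait for a depth review, with single calls marked undetermined. I'll plot binned depth through PRKN and a few megabases around it, rerun with `--long-del-coverage 1.5`, and verify additions by depth and junction reads. Large gains may resist tuning and realignment, so I'll seek them in the plots. Only patients still lacking a second variant get appointments.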